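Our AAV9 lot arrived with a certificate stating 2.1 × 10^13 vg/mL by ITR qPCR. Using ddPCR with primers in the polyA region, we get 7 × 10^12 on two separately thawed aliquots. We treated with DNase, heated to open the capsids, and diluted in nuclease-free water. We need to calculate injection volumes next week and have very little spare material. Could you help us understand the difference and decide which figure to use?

I would dose by ddPCR, but repeat it once first, because diluting in plain water may have made your figure too low. Two things probably contribute to the gap:

1. ITR qPCR often reads severalfold high, particularly against a supercoiled plasmid standard, which amplifies inefficiently. Ask the vendor which standard they used.
2. Dilute capsids and DNA stick to plastic. This loss can be reproducible, so agreement between aliquots doesn't exclude it.

Take 2 to 5 µL, digest with DNase in the presence of 0.05% Pluronic F-68, and add EDTA in excess of the divalent cations before heating, so the enzyme cannot attack released genomes. Split the digest and compare water against buffer containing 0.05% Pluronic and 2 ng/µL sheared salmon sperm DNA in low-binding tubes. Run three dilutions with both polyA and ITR assays, plus a reference vector if available.

If the buffer raises the titer, use that value. If polyA stays near 7 × 10^12, use that. A much higher ITR count suggests partial genomes or separately counted ITRs, which a transgene assay can help resolve.

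If you cannot repeat it, plan on 7 × 10^12, recognizing that this triples the volume and could overdose by up to threefold. The exception is a dose taken from studies using this vendor's qPCR, where the certificate value is the better match.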